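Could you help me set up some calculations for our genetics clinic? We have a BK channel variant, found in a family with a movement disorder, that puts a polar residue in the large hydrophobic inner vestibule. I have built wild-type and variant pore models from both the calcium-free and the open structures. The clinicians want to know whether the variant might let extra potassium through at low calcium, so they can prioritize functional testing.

First establish a wild-type baseline that actually shuts off. If you follow the common habit of fixing a truncated pore's backbone, the calcium-free wild type may conduct as freely as the open form, hiding any leak from the variant. Its helices need freedom to draw inward and displace water, which side-chain motion alone cannot provide.

Give all four models about 50 ns of restrained equilibration. Then switch off all protein position restraints and allow at least 200 ns with no field, longer if vestibule water or helix geometry is still drifting. Keep them off for five to ten replicas per model, each around 1 µs at 300 mV in 1 M KCl.

Look for the calcium-free wild type to lose much of its water and most of its current relative to the open form. Verify that it tightens only slightly and consistently, remains an intact tetramer, and has no lipid inside, while the open form stays wide.

If the variant then stays wetter and carries more current, a leak is plausible. Request recordings, because the relaxed model may differ from the closed state in cells.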